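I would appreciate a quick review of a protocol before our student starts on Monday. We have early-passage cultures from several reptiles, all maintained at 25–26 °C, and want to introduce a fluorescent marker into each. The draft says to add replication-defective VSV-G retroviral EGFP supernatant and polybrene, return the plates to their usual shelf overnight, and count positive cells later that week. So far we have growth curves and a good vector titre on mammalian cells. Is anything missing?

The draft needs a separate temperature for the infection. Their usual shelf keeps the cells comfortable, but mammalian retroviral vectors tend to deliver poorly there. A spell of 12–20 hours at 37 °C can help substantially. Support for this is limited to sea turtle fibroblasts, so have your student pilot each culture at biosafety level 2.

1. Grow three six-well plates to around 40% confluence as usual.
2. Add 2 mL of half filtered supernatant and half complete medium, with 4–8 µg/mL polybrene, to replicate wells. Use one mixture throughout, and give every plate vector-free controls with and without polybrene.
3. Incubate for 16 hours in humidified 5% CO₂, placing one plate at the growth temperature, one at 30 °C and one at 37 °C.
4. Change to 2 mL of fresh medium and restore the normal temperature.
5. Count at three days and at five to seven days.

For each species, choose whatever produces the most viable, fluorescent, dividing cells. Where heat injures the controls, use a briefer exposure or 30 °C. Check the resulting karyotype and morphology against untreated cells.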